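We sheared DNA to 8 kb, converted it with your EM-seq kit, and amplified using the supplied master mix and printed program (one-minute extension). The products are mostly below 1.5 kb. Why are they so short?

The one-minute extension is the likeliest cause. The printed program is designed for short Illumina inserts, so long molecules aren't copied completely and short ones take over.

Repeat the PCR from any remaining converted DNA with an 8 to 10 minute extension and as few cycles as give enough yield. Reamplifying the short products won't restore length. If possible, compare the supplied mix with a uracil-tolerant polymerase suited to long targets, such as KOD Multi & Epi. Ordinary proofreading enzymes stall on converted DNA. Products around 3 to 5 kb are a good result from an 8 kb shear.

If length improves but short products still dominate, small templates are probably outcompeting long ones. Try a bead cleanup at about 0.45x before PCR, testing recovery on spare DNA first, and size-select above 3 kb afterwards if needed.

If neither enzyme helps, suspect template loss or damage. Run aliquots after shearing, ligation and conversion to see where length drops, using an RNA chip or denaturing gel for the last because it is single-stranded. Nicked input can look intact until denatured, so include a fresh, high-quality DNA control. At each cleanup, avoid overdrying the beads and elute for 10 minutes at 37 °C, since the longest molecules come off last.

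If long products remain scarce, the standard denaturation (20% formamide, 85 °C) may be breaking some strands. More formamide allows less heat: try 6.6 µl DNA plus 13.4 µl formamide at 80 °C for 10 minutes, then chill and deaminate directly in 100 µl. Compare yield and conversion on a split sample.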